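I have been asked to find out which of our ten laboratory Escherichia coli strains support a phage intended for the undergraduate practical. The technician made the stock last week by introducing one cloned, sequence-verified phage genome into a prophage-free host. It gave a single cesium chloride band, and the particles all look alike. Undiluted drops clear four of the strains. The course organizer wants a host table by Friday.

Plating dilutions on the four cleared strains is the step that counts. A concentrated drop can kill a lawn without producing any progeny, so I want to see individual plaques before calling anything a host.

Can I put those results under one phage's name? With an isolate from water or soil, I would hold off until its DNA had been assembled. Such samples contain many phages, and two of similar appearance can travel together through plaque picks and a gradient. This stock, however, began as one verified clone in cells with no prophage to release. There was no source of a companion, so I have no reason to order a fresh assembly or design primers to tell genomes apart.

I will plate tenfold dilutions in triplicate, with the propagation host as the reference and buffer as the negative control. Dividing the titer on each strain by the reference titer gives the efficiency of plating. Strains with plaques go into the table as hosts of this phage, and I will list clearing without plaques separately.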